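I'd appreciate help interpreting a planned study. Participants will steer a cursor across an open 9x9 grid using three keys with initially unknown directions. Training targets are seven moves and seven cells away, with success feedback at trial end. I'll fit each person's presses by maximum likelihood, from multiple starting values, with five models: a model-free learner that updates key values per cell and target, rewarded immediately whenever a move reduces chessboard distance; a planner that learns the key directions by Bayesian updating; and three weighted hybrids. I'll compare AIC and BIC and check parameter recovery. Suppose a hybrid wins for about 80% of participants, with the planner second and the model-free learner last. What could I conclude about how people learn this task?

The ranking depends partly on how quickly each model can learn. One concern is that the distance-rewarded learner is a weak substitute for temporal-difference learning. However, a target seven cells away in seven moves requires every step of an optimal route to reduce chessboard distance, so all those steps earn immediate reward. A one-step temporal-difference learner given only terminal success would need roughly seven successful trials to pass value back to the start, after first finding the target. A particular seven-press sequence has a chance of 1 in 2,187, and even dozens of valid routes leave random success at a few percent. The simplification therefore probably helps the model-free learner and is unlikely to explain its last place.

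The larger difference is how much must be learned. The planner needs three key directions, whereas the model-free learner has up to 243 values per target, perhaps 20 to 60 of them on commonly visited cells. Each press informs the planner everywhere but informs its rival at only one cell. The model-free learner's last place thus counts against purely cell-specific learning, without excluding model-free learning that generalises.

The planner may also saturate early. With reliable observations, it identifies the keys within roughly one or two trials, while people may improve over tens. A hybrid can capture that slower improvement, and repetition of a favourite route, through its cached values. Forgetting or simple repetition could produce similar gains, and parameter recovery would not distinguish these accounts. This limits the mechanistic interpretation, although the descriptive advantage would remain.

The supported conclusion is that most participants are better described by knowledge of the key directions combined with location-specific experience than by either tested component alone, with planning the better single account. This is consistent with mixed model-based and model-free learning, though it does not establish two separate systems. That stronger claim would need model recovery including a forgetful, repetition-prone planner, and ideally transfer to new targets.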